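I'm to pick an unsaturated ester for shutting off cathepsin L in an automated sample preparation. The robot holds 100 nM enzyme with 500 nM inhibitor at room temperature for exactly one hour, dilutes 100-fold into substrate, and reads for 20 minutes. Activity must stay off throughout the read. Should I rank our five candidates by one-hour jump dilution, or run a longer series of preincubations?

A single early cutoff lumps the slow together with the incapable. An implantation signal given on the usual day seems useless in mice whose uterus is merely running late. Similarly, an ester that releases the enzyme after one hour might hold it for good after twelve, probably because its bond forms slowly.

That would mislead me if I were asking what these compounds can eventually do. But the robot dilutes at one hour, so an ester that needs longer fails this job just as surely as a reversible one. No later result could change my choice.

I'll run the one-hour dilution under the robot's conditions, with the usual vehicle control, and take the ester that allows the least activity over 20 minutes.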